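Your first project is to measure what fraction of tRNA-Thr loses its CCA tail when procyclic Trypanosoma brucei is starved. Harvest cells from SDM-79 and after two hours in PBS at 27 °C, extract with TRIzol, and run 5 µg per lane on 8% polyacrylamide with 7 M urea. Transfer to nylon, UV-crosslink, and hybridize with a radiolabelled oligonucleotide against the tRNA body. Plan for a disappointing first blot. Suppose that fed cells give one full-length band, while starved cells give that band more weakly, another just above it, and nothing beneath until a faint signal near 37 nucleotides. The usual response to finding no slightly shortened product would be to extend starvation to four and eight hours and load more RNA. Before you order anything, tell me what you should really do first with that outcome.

Losing CCA should put a band three nucleotides below full length, and there isn't one. But the full-length band has weakened and a new one has appeared, so two hours of starvation has already done something. I'd want to know where that RNA went before making more of it.

The signal near 37 nucleotides fits anticodon cleavage. It is faint, though small fragments can be retained poorly, so it may account for some loss. It cannot explain the upper band. General degradation or uneven loading cannot explain that either. Could it be charged tRNA? Starvation should reduce charging, and an ordinary alkaline gel preserves and resolves it poorly. A precursor is possible, although it wouldn't by itself explain the loss of mature tRNA.

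That leaves the possibility that a trimmed molecule doesn't stay short, or doesn't run short. Once CCA is removed, the exposed end could acquire another tail or be ligated, even into a circle. The intact end could also be extended, for example to CCACCA. And 7 M urea doesn't always unfold tRNA completely, so mobility need not track length. Your body probe would detect all of these without distinguishing them. The upper band could therefore contain the very product you want, and scoring only the space underneath risks reporting a false zero. Longer starvation would leave that ambiguity intact while adding dying cells.

So first identify the upper band, using the RNA you already have. Cut it and the full-length band from a fresh gel, with fed RNA alongside, then deacylate, repair the ends, ligate a 3′ adapter and sequence the tRNA-Thr ends. Because a circle would escape adapter ligation, also run outward-facing RT-PCR on an unligated portion. I'm confident this should precede a longer time course, but don't count the upper band as either tailless or intact until you have read its end.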